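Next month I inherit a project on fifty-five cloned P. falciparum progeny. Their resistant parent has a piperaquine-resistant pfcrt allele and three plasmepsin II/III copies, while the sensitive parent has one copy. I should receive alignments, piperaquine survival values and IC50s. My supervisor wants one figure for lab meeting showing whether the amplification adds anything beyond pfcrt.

A LOD plot won't answer this, because it can show pfcrt and nothing at an array that really affects the response. I should expect some clones with the resistant parent's flanks to have only two copies, or one. Labeling them all as three would be wrong.

So my first job is a column of measured copies for all fifty-five, calculated from the alignments as repeat depth over single-copy flanking depth.

How much could the labels cost me? The parents differ by two copies. If the progeny haplotype classes differed by only one on average, the marker would keep half of a linear effect, and I would need roughly four times the clones for equal power.

I'll cross-tabulate copies with pfcrt so I know if a slope rests on just a few clones. Survival and IC50 must stay separate, because the background showing an association depends on the readout.

The figure will have four panels, one per assay and pfcrt allele, each plotting response against measured copies with its slope and confidence interval.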